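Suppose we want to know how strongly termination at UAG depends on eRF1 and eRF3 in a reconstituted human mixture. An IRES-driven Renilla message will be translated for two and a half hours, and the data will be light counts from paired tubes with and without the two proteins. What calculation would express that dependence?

Light sums each product's amount multiplied by its specific activity, so the ratio between tubes measures termination only if faulty termination removes activity. Here, omission removes little activity while converting some product into slower, RNase-resistant forms. Size therefore carries information that the ratio misses.

Because labs' results differ, measure both in your own paired tubes, blotting an N-terminally tagged reporter. For each lane, divide shifted signal by total reporter signal. Use the light ratio if activity drops steeply, and otherwise use the rise in shifted fraction. If neither responds, measure peptide release directly and test for contamination.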